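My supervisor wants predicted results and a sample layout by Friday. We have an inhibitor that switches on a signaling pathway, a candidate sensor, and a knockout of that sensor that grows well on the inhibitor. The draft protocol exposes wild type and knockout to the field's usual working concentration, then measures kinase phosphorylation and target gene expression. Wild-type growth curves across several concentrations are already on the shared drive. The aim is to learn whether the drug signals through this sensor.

My first impulse is to draw a flat line for the knockout, but resistance only tells me about growth. If the usual concentration is a large excess, the drug might activate the pathway another way. I would then predict too little response and wrongly discount the sensor when I saw one.

So I will start with those growth curves, read off the concentration giving 90% inhibition, and calculate working concentration divided by IC90. A ratio near 100 would make partial knockout induction plausible, although that number is no general rule.

The layout becomes two strains, each with vehicle and approximately 1, 10 and 100 times IC90. The lowest doses that convincingly activate wild type decide the question, and I will report how far upward dependence persists.

Both readouts need each strain's own vehicle and untreated wild type as references. I will add an unrelated pathway stimulus to check that the knockout can respond, plus downstream knockouts at the highest dose to place any bypass. Growth gets its own assay. Changing medium, culture age or timing means rerunning the series.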